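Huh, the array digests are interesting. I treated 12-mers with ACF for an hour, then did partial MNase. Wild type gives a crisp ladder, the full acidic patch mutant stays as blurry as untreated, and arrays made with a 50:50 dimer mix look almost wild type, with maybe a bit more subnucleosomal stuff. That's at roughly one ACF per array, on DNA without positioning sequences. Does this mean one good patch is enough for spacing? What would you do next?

It doesn't show that yet. With random incorporation, a 50:50 mix gives 25% nucleosomes with two good patches, 50% with one and 25% with none. That leaves about three fully wild-type nucleosomes per array, and moving those could sharpen the ladder somewhat. A single time point could also hide a rate defect or catch an intermediate. ACF slides a nucleosome with one good patch toward that side, so with only one ACF per 12 nucleosomes, your ladder might blur again much later, though that's uncertain for arrays.

I'd go in this order:

1. Run a time course at 0, 2, 5, 15 and 60 minutes, then about 4, 17, 48 and 90 hours, with your current ACF level and an excess (two to three per nucleosome) to reach the destination sooner. For early rates, also try a fifth of your current level. Include controls without ATP throughout, and use two or three MNase doses so you can compare equally digested lanes.

2. Check what assembled. Wild-type dimers may have been incorporated preferentially, so measure the ratio in purified arrays by mass spec or with a labeled dimer. The subnucleosomal material could be hexasomes or just overdigestion. If it is also elevated without ACF at matched digestion, retitrate the dimers. If it builds up only with ATP, ACF may be disrupting nucleosomes.

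3. Try 0, 25, 50, 75 and 100% mutant at limiting and excess ACF. The 75% point is especially useful, because about 44% of nucleosomes have at least one good patch but only 6% have two. Lasting spacing there would favor one being enough, though ladder sharpness won't scale linearly with activity.

4. For the direct test, make oriented hexasomes on 601 DNA and add the second dimer, placing the mutant patch on either face. Compare both orientations with the symmetric controls, starting from end and centered positions. Lasting centering in both would support your idea, but I expect movement off center, meaning that one patch allows sliding but balanced spacing needs two. With the good patch facing the flanking DNA, the nucleosome passes through the center, and at limiting ACF it can take overnight to days to move on. Use the long schedule, and trust a plateau only when late samples agree and match the excess reaction.

If you have to choose, do the time course now and start making the asymmetric nucleosomes, since random mixtures can't settle this alone.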